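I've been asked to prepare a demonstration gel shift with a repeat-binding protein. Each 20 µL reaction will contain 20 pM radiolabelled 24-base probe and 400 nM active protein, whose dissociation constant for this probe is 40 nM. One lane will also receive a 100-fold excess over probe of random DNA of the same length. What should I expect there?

Two DNAs want the same partner, and one greatly outnumbers the other. That arrangement often starves the rarer one. With limiting protein, 100-fold random DNA can wipe out the shift of a strongly selective binder, and it takes direct affinities for both strands, the duplex and scrambles to learn its preference.

But starvation requires a shortage. My competitor comes to just 2 nM, against 400 nM protein. Even if every random molecule held five proteins, 390 nM would remain free. The probe's occupancy should therefore be about 400/(400 + 40), or 90%, in either lane.

I expect two essentially equal shifted bands, each showing ordinary binding at that protein concentration. I'll make up the reactions as written and run the gel without adding a sequence panel.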